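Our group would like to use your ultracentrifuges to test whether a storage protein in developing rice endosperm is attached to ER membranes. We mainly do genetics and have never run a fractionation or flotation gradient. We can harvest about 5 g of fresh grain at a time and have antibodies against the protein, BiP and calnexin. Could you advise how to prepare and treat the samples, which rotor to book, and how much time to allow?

Book a swinging bucket rotor such as an SW 41 Ti for one day and overnight, and allow two more days for blots.

Grind dehusked fresh grain on ice in 15 ml of 50 mM HEPES pH 7.5, 0.25 M sucrose and protease inhibitors. Filter, then remove starch at 100 g for five minutes. Keep that pellet, because protein bodies sediment easily.

Pellet four aliquots at 100,000 g for an hour. Resuspend separately in buffer, 1 M NaCl, 0.1 M sodium carbonate or 1% Triton for 30 minutes on ice. Adjust to 1.8 M sucrose, overlay with 1.6 M and 0.25 M, and spin full, balanced tubes overnight at 150,000 g and 4 °C.

Floating with calnexin after carbonate releases BiP, but not after Triton, supports attachment. Packed contents may also survive carbonate and float, so if BiP remains, try 0.1% saponin in a buffer that disperses your protein, checking that this releases BiP in rice. Dense protein bodies may sink despite attachment, so follow up negatives with immunogold microscopy.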